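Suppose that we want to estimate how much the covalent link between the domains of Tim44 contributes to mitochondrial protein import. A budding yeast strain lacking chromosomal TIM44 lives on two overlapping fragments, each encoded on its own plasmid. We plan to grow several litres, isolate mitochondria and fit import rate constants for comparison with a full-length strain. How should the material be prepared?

Select for both plasmids on every plate and in every culture, including the final large flasks. Viability requires only Tim44 function, and full-length protein can reappear after one night in nonselective medium, making the link seem less important than it is. Grow both strains in selective glucose medium at 30°C and harvest in log phase. These conditions yield split-strain mitochondria without detectable full-length protein, although selection is only the likely reason. Immunoblot each preparation beside a full-length control, using antibodies recognising both fragments and intact Tim44. Discard split preparations showing the intact band before fitting any rates.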